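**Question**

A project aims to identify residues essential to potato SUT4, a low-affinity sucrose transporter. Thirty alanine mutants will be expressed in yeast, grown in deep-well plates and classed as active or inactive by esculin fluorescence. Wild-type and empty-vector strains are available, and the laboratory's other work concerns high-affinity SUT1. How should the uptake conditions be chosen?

**Model answer**

A yes-or-no classification is being extended to a less sensitive subject. Whenever the stimulus falls short of what that subject needs, capable and incapable individuals look alike. A feeding rat may ignore every touch filament in a set intended for paws, yet withdraw its chin from a stiffer one.

The equivalent of that paw set is the 1 mM esculin customary for SUT1. It can leave even wild-type SUT4 at background, probably because few transporters have substrate bound. Harmless substitutions would then be scored as inactivating.

Evidence from different groups is mixed, so establish the conditions on the wild type first. Compare 1 mM with 8 mM esculin at pH 5, using empty-vector cells at both. Expect 8 mM to be the more useful, but require reproducible separation. Next confirm that 20 mM sucrose inhibits uptake appreciably while glucose and sorbitol barely do. Screen the mutants only after both checks pass, and test negatives with radiolabelled sucrose before calling them inactive.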